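When you compare fatty acid uptake between macrophage subsets by flow cytometry, surface CD36 can rank them backwards. In the naive mouse peritoneum, MHCII+CD206+ macrophages carry less surface CD36 than F4/80-high residents, yet take up more of the fluorescent fatty acid BODIPY C16 ex vivo. Staining CD36 on ice and reading brightness as uptake would lead you to pick the wrong subset.

One possible explanation is that MHCII+ cells hold CD36 internally, where a surface stain misses it. Their surface CD36 seems to rise within 20 minutes at 37 °C, although it is not established that warming corrects the ranking. Alternatively, they may accumulate the dye independently of CD36. Measuring uptake directly works in either case, whereas crediting that uptake to CD36 requires blockade or deletion.

The high-uptake subset also has more CPT1A and SDHA, less ACC1 and G6PD, and higher mitochondrial potential at similar mitochondrial mass. These features describe the cells, but are not validated predictors of uptake.

Cold staining is still right when you want to know how much CD36 is on the surface of the cells as prepared, or need it only for gating or sorting.

If you want CD36 as a proxy for uptake in other tissues, during infection, or in cultured or human macrophages, check it first. Split cells from a few animals or donors between cold CD36 staining and an uptake assay, and compare the subset rankings within each sample. If they agree, CD36 can serve as a rough guide for those subsets and conditions. If they disagree, report the measured uptake. In naive mouse peritoneum, expect the reversal and go straight to the assay.

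One way to run it is to wash one million cells in pre-warmed RPMI, then incubate them for 20 minutes at 37 °C in 200 µl RPMI containing 0.5 mM BSA and 5 µM BODIPY C16, with 5 nM TMRM and 20 nM MitoTracker Deep Red to read mitochondrial potential and mass alongside. Wash twice in cold PBS containing 2% FBS and 2 mM BSA, stain for viability and surface markers, including F4/80, MHCII and CD206, and acquire immediately. Include a control without BODIPY C16 so that you can subtract each subset's own background. Compare subsets as pairs within each mouse, and rank them by the uptake you measure.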